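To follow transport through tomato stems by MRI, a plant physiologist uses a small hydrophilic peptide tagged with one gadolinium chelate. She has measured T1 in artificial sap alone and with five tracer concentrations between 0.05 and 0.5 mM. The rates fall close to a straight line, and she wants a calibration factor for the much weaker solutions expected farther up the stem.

Suppose a fraction f of the tracer forms slowly tumbling clusters. Relaxation contributions add, giving

1/T1 − 1/T1(sap) = c[(1 − f)r(free) + f·r(cluster)].

Since f grows with c, a fitted slope can exceed r(free) despite looking straight. Dividing by concentration exposes the changing term:

r1(c) = [1/T1 − 1/T1(sap)]/c.

She should therefore evaluate this for each sample from about 0.02 to 2 mM, replicating blanks and dilute tubes. Only constant values justify one factor. If they climb, she needs the dilute plateau. Doubling is possible, although clustering is inferred from limited relaxation evidence and may not occur here.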